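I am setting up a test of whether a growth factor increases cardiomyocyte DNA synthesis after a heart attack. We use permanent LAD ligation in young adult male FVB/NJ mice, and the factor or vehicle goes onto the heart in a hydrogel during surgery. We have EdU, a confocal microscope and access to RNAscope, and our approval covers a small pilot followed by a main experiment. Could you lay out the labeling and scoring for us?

Most people would inject EdU in the first week, when the wound is full of proliferating cells. Those are mainly inflammatory and interstitial cells, however. Cardiomyocyte DNA synthesis in these mice crests around days 12–15, long after early doses have cleared. Expect an early schedule to show a tenth of that level or less, which could leave both of your groups looking blank.

1. Spend the pilot on timing. The peak's position rests on sparse evidence, and your factor could move it. In both arms, stagger four-day windows across three weeks, such as days 4–7, 8–11, 12–15 and 16–19, adding an earlier and a later window if numbers allow.
2. Give 200 µg EdU intraperitoneally on each day of a window, and always harvest two days after the last dose.
3. Unless the pilot indicates otherwise, label the main cohort on days 12–15 and harvest on day 17. If the arms peak at different times, label both arms in both windows, since a shifted peak can mimic a changed response.
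4. Collect five sections spaced 500 µm apart, working from the ligature toward the apex.
5. Hybridize a Tnnt2 intronic RNAscope probe, preferably with 20 pairs, before developing the EdU. Exonic probes and sarcomeric antibodies mark cytoplasm and let adjacent interstitial nuclei pass as myocytes.
6. Report 100 × double-positive nuclei / all probe-positive nuclei for each zone, including survivors within the infarct. Peak control values should be only around 0.5% in the border and 2% in the infarct.
7. Score about 5,500 border and 1,300 infarct nuclei per heart. This gives around 25 positives each and, by 1/√k, about 20% counting error. Compare groups by animal.
8. Confirm that interstitial cells are labeled and that sham and remote myocytes are almost entirely negative.
9. Before suggesting mitosis, look for phospho-histone H3 on condensed chromosomes. Scattered foci may reflect late G2, and EdU alone does not show division.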